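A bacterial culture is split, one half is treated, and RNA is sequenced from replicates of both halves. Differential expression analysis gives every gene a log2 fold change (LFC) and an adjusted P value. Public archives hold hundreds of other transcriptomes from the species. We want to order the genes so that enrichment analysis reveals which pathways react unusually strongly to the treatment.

Each gene's regulation allows it a characteristic range of expression, its transcriptional plasticity (TP). Suppose, roughly, that |LFC| = f(TP) × r, where r is the response particular to this treatment. Sorting by LFC then rewards wide ranges and buries constrained genes. Taking logarithms separates the terms:

log10|LFC| = log10 f(TP) + log10 r.

The quantity we want is therefore a regression residual.

Replicates reveal only noise, so TP must come from hundreds of diverse, same-species samples. After filtering and normalizing those, fit each gene's standard deviation of log2(RPKM + 1) against its mean by LOESS (span 0.7, degree 1). TP is the residual plus the average fitted value.

Among genes with adjusted P < 0.05, fit log10|LFC| against log10(TP), separately for each direction (span 0.5, degree 1). The residual e estimates log10 r. Undo the logarithm, add an offset from that direction's mean fitted value m, and restore the sign:

score = sign(LFC) × (10^e + 10^m).

Run preranked enrichment on these scores. If the model holds, |LFC| correlates positively with TP, while |score| barely does. Pathway-level evidence is limited, so confirm new hits independently.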